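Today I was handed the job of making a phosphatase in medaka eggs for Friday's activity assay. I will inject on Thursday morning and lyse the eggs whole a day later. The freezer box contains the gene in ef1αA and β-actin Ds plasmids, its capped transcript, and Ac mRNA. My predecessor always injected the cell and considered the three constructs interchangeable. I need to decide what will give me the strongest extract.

They are only interchangeable in cytoplasm. In yolk, ef1αA climbs about 3.5-fold while the others gain little or decline. Since I am grinding everything, protein need not be made inside the embryo, and copying my predecessor would waste most of the potential yield.

I will put 2–4 nL of ef1αA plasmid (10 ng/µL) with Ac mRNA (100 ng/µL) into each one-cell egg's yolk, then incubate at 28°C until Friday. Five eggs for every usual four should cover the extra losses. My phosphatase may behave differently from a reporter, so I will include a cytoplasmic batch for comparison.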